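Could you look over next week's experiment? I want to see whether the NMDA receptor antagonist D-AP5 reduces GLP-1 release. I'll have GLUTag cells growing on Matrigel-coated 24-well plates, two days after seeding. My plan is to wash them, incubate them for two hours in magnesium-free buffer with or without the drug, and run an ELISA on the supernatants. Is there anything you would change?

Your buffer choice is right. Leaving out Mg²⁺ is a concern with established adherent primary gut crypts, which can detach rapidly without it. You are using GLUTag cells, and they keep normal viability and basal secretion through a two-hour Mg²⁺-free assay. You can unblock the receptors in the usual way, with no magnesium titration beforehand.

1. Prepare 120 mM NaCl, 5 mM KCl, 2 mM CaCl₂, 24 mM NaHCO₃, 15 mM HEPES, 10 µM glycine and 0.1% fatty-acid-free BSA. Adjust it to pH 7.4 at 37°C.

2. Make a stimulation buffer by adding 300 µM glycine and 100 µM glutamate. This is the most important change to your plan, because an antagonist's effect can be missed in the base buffer.

3. Assign replicate wells to base buffer with vehicle, stimulation buffer with vehicle, and stimulation buffer with D-AP5. Keep the vehicle concentration equal throughout, and put every condition on each plate.

4. Remove the growth medium and wash gently with warm base buffer, so that magnesium from the medium is not carried into the assay.

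5. Add equal volumes of the test solutions and incubate for two hours at 37°C in the CO₂ incubator.

6. Collect the supernatants onto ice, spin briefly to remove stray cells, and freeze them or assay them straight away. Lyse the cells if you want to express release as a fraction of total GLP-1.

7. Run the ELISA, and compare D-AP5 with vehicle in the stimulation buffer. The base-buffer wells give you basal release. Repeat on separate passages.

Report the findings as applying to GLUTag cells, since the line's NMDA responses have not been confirmed in primary cells. Add the two agonists and go ahead with the magnesium-free assay next week.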